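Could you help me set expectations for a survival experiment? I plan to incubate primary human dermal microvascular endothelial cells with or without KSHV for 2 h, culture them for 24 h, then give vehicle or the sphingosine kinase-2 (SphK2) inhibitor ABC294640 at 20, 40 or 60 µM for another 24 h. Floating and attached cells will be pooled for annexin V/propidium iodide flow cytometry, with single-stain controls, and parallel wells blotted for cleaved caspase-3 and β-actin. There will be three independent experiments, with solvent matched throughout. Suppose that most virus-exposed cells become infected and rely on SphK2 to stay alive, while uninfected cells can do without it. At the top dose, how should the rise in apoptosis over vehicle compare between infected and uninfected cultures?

If this experiment misled you despite clean controls, the likeliest culprit would be the drug itself. ABC294640 is a lipophilic, modestly potent inhibitor with other activities, including effects on dihydroceramide desaturase, and neither matched solvent nor a caspase blot reveals which target caused death. However, its Ki for SphK2 is roughly 10 µM, so 20 to 60 µM is a reasonable range for engaging the enzyme in cells. To erase your contrast, unrelated toxicity would have to kill a large share of both cultures within 24 h, which seems unlikely in healthy cells in serum-containing medium and would show in your uninfected arm. An off-target effect confined to infected cells would be invisible, but given the dependence you stipulate, it would only widen the gap. It matters if you later want to prove that dependence, for which you would add SphK2 knockdown.

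The other hidden step is harvesting, since detachment can make endothelial cells annexin-positive, and infected cells might be more fragile. That would have to be severe to mask the response. Subtracting each culture's own vehicle value removes most of it, and cleaved caspase-3 provides an independent check.

At 60 µM, expect a clearly larger rise in apoptosis in the infected cultures, building with dose and accompanied by stronger caspase-3 cleavage. Uninfected cultures should stay near vehicle or rise modestly. Count both early and late annexin-positive cells, and compare the drug-minus-vehicle increases directly. Your assumptions predict the direction, though not an exact fold difference.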